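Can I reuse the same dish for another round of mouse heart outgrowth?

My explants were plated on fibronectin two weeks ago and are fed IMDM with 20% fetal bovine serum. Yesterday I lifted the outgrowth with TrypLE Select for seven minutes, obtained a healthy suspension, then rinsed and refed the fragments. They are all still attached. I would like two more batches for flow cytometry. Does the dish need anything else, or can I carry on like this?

You can carry on as you are. The situation that calls for extra care is repeated harvesting in serum-free medium. There, TrypLE can leave a fibronectin-coated dish poorly adhesive, apparently by removing the coating, and the medium may provide nothing to replace it. Later yields can then collapse even though cells are still leaving the tissue. Such cultures are given fresh fibronectin after each collection.

Your medium contains 20% fetal bovine serum, which supplies attachment proteins, including vitronectin and some fibronectin. Yesterday's feed has already put those back on the plastic, so a separate coating step is unlikely to gain you anything.

Keep to your normal feeding schedule until the outgrowth is nearly confluent again. Then wash with calcium- and magnesium-free saline and apply 1× TrypLE Select at 37°C just until the cells lift, for no more than about seven or eight minutes. Dilute and collect them, rinse carefully around the fragments, and add your usual medium. Count each batch as it comes, since successive yields need not be identical.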